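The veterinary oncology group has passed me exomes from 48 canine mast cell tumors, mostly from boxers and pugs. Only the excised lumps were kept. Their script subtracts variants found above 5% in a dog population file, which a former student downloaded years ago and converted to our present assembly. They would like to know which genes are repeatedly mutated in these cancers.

My first concern is what that file leaves out. An allele could be nearly universal in boxers yet have no record, because of breed sampling, older indel calling or assembly conversion. The script would present it as a recurrent tumor mutation.

In human exomes, changing the database release can increase removals by tens of percent, even at 5%. I can't assume that size for dogs, so I'll filter one call set with both old and current resources and work out 100 × (new removed − old removed) / old removed. Separating indels from substitutions, and new entries from revised frequencies, will show where any gain comes from.

For the real analysis, I'll normalize variants and gather current canine genome, exome and breed panels, wherever they exist. Exceeding 5% in any one means removal, while having no record means frequency unknown. I'll inspect the quality of the evidence behind removals and process any healthy dogs of these breeds identically.

Survivors sitting at 40–60% of reads in more than half their carriers get a germline warning. Only normal tissue from the same dogs can settle their origin.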